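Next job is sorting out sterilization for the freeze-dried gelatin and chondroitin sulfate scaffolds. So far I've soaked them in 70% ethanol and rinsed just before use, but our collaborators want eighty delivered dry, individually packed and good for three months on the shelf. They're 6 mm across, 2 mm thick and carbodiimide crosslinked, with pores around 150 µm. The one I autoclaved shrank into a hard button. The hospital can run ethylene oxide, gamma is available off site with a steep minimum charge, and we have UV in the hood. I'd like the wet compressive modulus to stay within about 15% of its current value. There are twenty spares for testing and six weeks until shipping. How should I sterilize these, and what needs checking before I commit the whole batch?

I'd use the hospital's ethylene oxide on its coolest cycle, around 37 to 40 °C, after a pilot run. It penetrates porous scaffolds and lets you sterilize them dry in their final packaging. The main risks are shrinkage during humidification, residual gas and some reaction with the gelatin. UV won't reach the interior, and ethanol doesn't kill spores.

Ask this week whether the hospital will accept research materials, and what humidity and aeration it uses. Dry the scaffolds thoroughly and seal them individually in gas-permeable peel pouches, protected from crushing. Include chemical and biological indicators, request at least 48 hours of aeration, and allow another week or so of airing before sealing the pouches in foil with desiccant.

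Of your twenty spares, keep five as ethanol-treated controls and send fifteen through the cycle. Use five for dimensions and wet modulus, testing both groups identically after overnight hydration in PBS, and then cut them open to inspect the pores. Use three for a 14-day sterility check in broth and three for extract cytotoxicity and cell attachment, looking for at least 70% of control viability. Keep the last four for modulus and package checks at three months. That result will arrive after shipping, so tell your collaborators the shelf life is provisional. If the controls scatter by more than your 15% limit, move those four into the initial comparison.

Aim to finish the pilot by the end of week three and run the batch in week four, leaving time to air it. If only cytotoxicity fails, extend the aeration and retest.

If the scaffolds shrink or the modulus shifts too far, fall back on gamma, with the scaffolds dry, typically at 25 kGy. It leaves no gas residues but can soften gelatin and speed its degradation, so it needs its own modulus check. Get a quote and lead time now, and make extra scaffolds if you can, since a second pilot would need them.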